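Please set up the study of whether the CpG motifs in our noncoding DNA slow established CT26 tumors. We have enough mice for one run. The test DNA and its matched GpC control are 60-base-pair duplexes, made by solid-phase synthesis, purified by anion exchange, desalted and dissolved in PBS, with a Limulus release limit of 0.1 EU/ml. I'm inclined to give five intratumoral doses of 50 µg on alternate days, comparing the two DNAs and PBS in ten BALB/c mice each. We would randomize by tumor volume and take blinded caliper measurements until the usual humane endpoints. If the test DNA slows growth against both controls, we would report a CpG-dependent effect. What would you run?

If the injected tumors grow more slowly, CpG recognition is only one possible cause. Five needle passes and the injected fluid can disturb a tumor, but my PBS group gets those too. A 60-base-pair duplex is also long enough to activate cGAS if it reaches the cytosol, largely regardless of sequence. That would mislead me with PBS as the only comparator, but the GpC duplex has the same length, composition and dose, so it should share that activity. Requiring the test DNA to beat both controls deals with it.

Could the two preparations differ in something besides the motif? Endotoxin is the obvious candidate, but these are chemically synthesized, with no bacterial source material. At the release limit, a 50 µl injection would carry at most 0.005 EU, which is very unlikely to affect an established tumor. Both DNAs go through the same purification and desalting, so residual reagents are also a poor explanation for a difference between them.

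I am less sure that the effect will be large enough to see. An unmodified duplex may be degraded quickly, and CT26 growth varies enough that ten mice per group could miss a modest benefit. Still, repeated local doses of 50 µg give it a fair test, and these risks limit what I could conclude from a negative result without undermining a positive one. Randomizing by volume and measuring blind cover unequal starting sizes and my own expectations. I would need receptor-deficient mice or a blocker to attribute the effect to TLR9, but my claim concerns only the motifs, which is what the two DNAs isolate.

I'll run it as proposed, with test DNA, GpC DNA and PBS in ten mice each, five doses on alternate days, and blinded measurements to the humane endpoints. If the test DNA slows growth against both controls, I'll report a CpG-dependent effect.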